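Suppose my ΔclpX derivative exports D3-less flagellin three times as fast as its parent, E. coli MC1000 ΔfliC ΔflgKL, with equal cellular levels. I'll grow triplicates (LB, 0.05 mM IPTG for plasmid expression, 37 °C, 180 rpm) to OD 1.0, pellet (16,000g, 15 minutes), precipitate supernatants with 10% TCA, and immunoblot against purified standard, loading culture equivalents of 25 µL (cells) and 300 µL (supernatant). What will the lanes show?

Let's start with what the antibody sees: flagellin, however it reached the sample. Without FlgK and FlgL, exported flagellin cannot assemble onto the hook, so it stays in the supernatant as soluble protein that TCA recovers. Deleting fliC removes any competing native flagellin.

What would we see with no export at all? Lysis could still give a supernatant band. We load twelve times more culture equivalent of supernatant, so 1% lysis would give a band about 12% as strong as the cell band. That matters if secretion is very weak or the mutant is much leakier, but cultures at OD 1.0 with mild induction should lyse little. A GroEL reprobe would check this.

Could we lose the difference through timing? The supernatant records export accumulated during growth, so a slower-growing mutant would have longer to secrete. A modest growth delay would nudge the ratio upward without changing the picture.

We should therefore see similar cell bands in both strains and a ΔclpX supernatant band roughly three times the parent's, all running below full-length flagellin. We read that ratio within the standard's linear range, and divide the supernatant amounts by twelve when comparing them with the cell lanes.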